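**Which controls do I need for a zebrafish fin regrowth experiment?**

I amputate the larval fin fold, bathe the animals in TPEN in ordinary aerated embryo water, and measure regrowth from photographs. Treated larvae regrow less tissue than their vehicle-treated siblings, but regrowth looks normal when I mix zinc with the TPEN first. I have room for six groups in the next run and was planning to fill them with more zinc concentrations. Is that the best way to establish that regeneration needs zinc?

**Best answer**

Use those groups to test copper, because more zinc concentrations cannot identify the metal.

TPEN binds Cu(II) about a hundred thousand times more tightly than zinc. When it picks up Cu(I), oxygen converts the bound metal to Cu(II), so even tightly buffered copper can be drawn away. Premixed zinc leaves TPEN slowly and competes for the same site, which blocks copper capture too. You would see rescue whichever metal the fin needs.

1. Obtain PSP-2, which enters cells and binds Cu(I) selectively. Bathocuproine disulfonate stays outside cells and is not equivalent.
2. Pilot the doses for survival and general health over your full exposure, including the copper-loaded complex. In fibroblasts, expect 10 µM PSP-2 for five hours to roughly halve copper, but larvae need their own titration. For long exposures, start TPEN below 1 µM.
3. Run four groups of siblings together: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). Match the solvent and timing.
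4. Give the last two places to another PSP-2 dose and zinc-loaded TPEN. The latter tests only whether unoccupied chelator is required.
5. If you can pool enough tissue, measure copper, zinc, manganese and iron by inductively coupled plasma mass spectrometry.

If PSP-2 impairs regrowth and its loaded form does not, copper is implicated and you cannot assign the TPEN effect to zinc, although zinc may also contribute. If only TPEN works despite confirmed copper depletion by PSP-2, zinc is more plausible. Follow up with zinc imaging or transporter manipulation, since TPEN also removes manganese and iron. If loaded chelators impair regrowth, suspect effects unrelated to metal removal.

The oxygen dependence has been shown in buffer, and capture should weaken where tissue is hypoxic or free zinc is high. Your metal measurements will show how much copper your larvae actually lose.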